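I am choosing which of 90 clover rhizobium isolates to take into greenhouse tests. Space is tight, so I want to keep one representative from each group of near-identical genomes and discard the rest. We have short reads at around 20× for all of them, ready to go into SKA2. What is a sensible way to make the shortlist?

At 20×, many real k-mers appear only three or four times after quality filtering. SKA2 demands five by default, which can erase most SNPs and make you discard distinct strains as duplicates.

Before grouping, examine the counts with `ska cov` at your chosen k, including your weakest libraries. Find the dip between erroneous and real k-mers, usually near 3, and use it as `--min-count` when running `ska build` on the reads. Roughly 90% of SNPs should then be detectable. Cluster those distances and choose representatives, keeping any isolate whose group changes at nearby thresholds.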